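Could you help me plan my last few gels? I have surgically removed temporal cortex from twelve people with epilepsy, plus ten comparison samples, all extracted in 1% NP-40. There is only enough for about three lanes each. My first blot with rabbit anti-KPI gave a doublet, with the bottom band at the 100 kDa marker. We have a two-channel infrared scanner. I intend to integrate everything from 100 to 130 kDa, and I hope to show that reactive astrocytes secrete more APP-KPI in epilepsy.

I would use those lanes to identify the bands as you measure them, because your proposed window could overestimate secreted APP twice over.

Your bottom band may be an extra anti-KPI species that sAPPα and sAPPβ antibodies do not recognise. Immature APP and APLP2 are candidates. It has been described with just one antiserum in a few frontal cortex extracts, so its presence and share need checking in your tissue. In addition, NP-40 solubilises full-length APP, which further spinning will not remove. It is only about 5–10 kDa larger than the cleaved forms and can share your top band.

1. Code the samples, and decide now what you will do with lanes whose bands do not separate.
2. Run one lane per person on 7.5% gels, mixing the groups on each gel and staining for total protein. With so little extract, identify the bands on these membranes by probing with rabbit anti-KPI and mouse cleavage-specific anti-sAPPα in different channels.
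3. Use a second lane for cleavage-specific anti-sAPPβ, assuming yours is raised in rabbit. Keep the third for repeats.
4. On each co-probed membrane, find where KPI overlaps the upper sAPPα band, and note the ladder position. Disregard the lower sAPPα band, which belongs to APP695 and has no KPI domain.
5. Enclose only that KPI band in a tight box of constant size, with its bottom edge at the dip above the 100 kDa band. Take background away from both bands, and tabulate the bottom band as unidentified.
6. Normalise to total protein and report APP-KPI immunoreactivity. This pools APP751 and APP770, both cleaved and full-length.
7. Quantify the upper sAPPα and upper sAPPβ bands as your measures of secreted forms. If only the KPI signal rises, you cannot claim increased secretion.

Finally, keep astrocytes as a hypothesis. Brain APP-KPI is mainly glial, but a blot cannot show which cells made it.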